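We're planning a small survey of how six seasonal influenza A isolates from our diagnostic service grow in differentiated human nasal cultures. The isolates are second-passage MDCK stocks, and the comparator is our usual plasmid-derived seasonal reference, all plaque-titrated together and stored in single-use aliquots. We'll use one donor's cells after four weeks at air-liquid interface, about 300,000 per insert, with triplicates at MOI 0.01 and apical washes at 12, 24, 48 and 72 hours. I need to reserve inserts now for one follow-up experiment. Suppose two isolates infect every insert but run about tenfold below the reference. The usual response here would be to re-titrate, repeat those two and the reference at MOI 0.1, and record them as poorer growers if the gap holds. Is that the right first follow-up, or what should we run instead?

An MOI of 0.01 delivers about 3,000 PFU per insert, and every insert became infected, so chance failure to establish infection is a poor explanation and a larger inoculum has little to fix. Joint titration and single-use aliquots make assay drift and freeze-thaw losses unlikely, so re-titration would probably return the same numbers. Using one donor limits how widely the result applies, but does not undermine the comparison within that donor.

The stocks differ in a way that plaque counts cannot reveal, however. The reference began from plasmids, whereas diagnostic isolates are usually amplified from inocula of unknown multiplicity. Even two passages can enrich defective interfering genomes, and equal PFU can then conceal very different loads of defective particles. Low MOI limits direct interference through coinfection, but it counts only plaque-forming virus, and defective particles can also induce interferon that protects neighbouring nasal cells. This is only a risk, but it could produce a consistent tenfold gap.

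Repeating at MOI 0.1 would not separate that from intrinsically poor growth. It would deliver ten times more of any interfering material, so a persistent gap would fit either explanation. A narrowing gap would also be ambiguous, because fewer replication cycles before the plateau can hide a real growth difference. The informative variable to change is therefore the stock.

The first follow-up should compare the original stocks of both isolates and the reference with fresh stocks grown from highly diluted inocula, all titrated together and tested at MOI 0.01 in the same donor. Triplicates require eighteen inserts. A gap that disappears points to stock preparation, while one that persists supports recording poorer growth in this donor's cells. Confidence is fairly high that this is the better use of the inserts, although either outcome remains plausible.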